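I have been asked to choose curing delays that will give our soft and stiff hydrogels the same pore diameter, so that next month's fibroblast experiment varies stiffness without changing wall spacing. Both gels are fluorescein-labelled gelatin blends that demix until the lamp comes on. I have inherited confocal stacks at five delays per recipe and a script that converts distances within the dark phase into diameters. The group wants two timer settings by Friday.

The settings will be read off two growth curves, so an error confined to one curve would hurt most. Could the script produce one? It measures distance to the nearest bright voxel, and coarsening pores can trap droplets of labelled gelatin. A central 4 µm droplet in an 80 µm pore leaves room for a sphere only (80 − 4)/2 = 38 µm across, however good the segmentation. If only the stiff recipe traps droplets, I would let it separate too long and build a pore size difference into the experiment.

I will therefore work in this order.

1. I will look inside the pores through every stack, especially at the long delays. If all are empty, the script can stay as it is.
2. I will correct the fading with depth, segment, and save that mask for phase fractions.
3. I will label connected matrix components in 3D and find those entirely surrounded by pore. Single slices would make real struts look detached. Anything touching the stack boundary I will judge by eye.
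4. In a duplicate mask, I will turn confirmed islands into pore space and note their volume fraction. This is the step that could change my answer.
5. I will compute mean local thickness in micrometres from both masks for every sample, calling it a volume-weighted mean diameter.
6. Since filling is a geometric argument with little testing behind it, I will also measure wall to wall by hand, ignoring droplets. Droplet-free stacks will show the ordinary offset between methods. Where droplets cannot be separated from walls, I will use flagged manual values.
7. If pores outgrow the stacks, I will request deeper imaging or use in-plane widths for everything.

Then I will plot diameter against delay and choose the two times at which the corrected curves reach a common diameter.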